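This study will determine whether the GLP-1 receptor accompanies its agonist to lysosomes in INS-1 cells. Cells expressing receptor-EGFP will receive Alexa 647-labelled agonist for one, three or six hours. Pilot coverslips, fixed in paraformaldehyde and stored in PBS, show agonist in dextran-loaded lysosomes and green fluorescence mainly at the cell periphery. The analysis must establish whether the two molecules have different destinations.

**Primary comparison.** Missing EGFP will be interpreted only after permeabilization at neutral pH. Acid suppresses EGFP while sparing Alexa 647, and fixation followed by PBS storage can leave lysosomal EGFP invisible. Evidence for unmasking is limited, and residual acidity is an unproven cause, so we will use matched coverslips.

**Preparation.** All cells, including untransfected and agonist-free controls, will receive fixable dextran for one hour with a six-hour chase. After agonist uptake, they will be fixed for 15 minutes in 4% paraformaldehyde. Half will receive 0.25 mg/mL saponin in neutral PBS for 20 minutes at room temperature, followed by LAMP-1 staining.

**Outcome.** We will measure background-subtracted EGFP in neutral buffer under identical imaging settings. Dextran will define the regions in both arms, because LAMP-1 also includes late endosomes.

**Decision rules.** Signal revealed by saponin will indicate masked delivery, with agonist-free cells establishing ligand dependence. Continued absence will be recorded as "not detected after permeabilization" and will prompt anti-receptor staining and lysosomal protease inhibition. Stable totals on a 24-hour immunoblot series will not exclude delivery.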